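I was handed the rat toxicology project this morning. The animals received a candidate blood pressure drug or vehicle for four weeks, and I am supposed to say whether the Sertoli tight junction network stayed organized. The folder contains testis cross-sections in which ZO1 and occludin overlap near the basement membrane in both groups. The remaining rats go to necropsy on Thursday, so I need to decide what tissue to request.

I need fresh tubules. The junctions form a mesh parallel to the tubule wall, so my sections could show the same basal dots even if it were in pieces. I will tease tubules apart, fix them, stain them whole for ZO1 and collect confocal stacks from the surface. Projecting only the near wall will keep the far wall from filling gaps. Then I can compare continuous cell outlines with fragments across several regions per rat. The evidence for this is limited and comes from mice, so my vehicle controls must first show a connected network.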